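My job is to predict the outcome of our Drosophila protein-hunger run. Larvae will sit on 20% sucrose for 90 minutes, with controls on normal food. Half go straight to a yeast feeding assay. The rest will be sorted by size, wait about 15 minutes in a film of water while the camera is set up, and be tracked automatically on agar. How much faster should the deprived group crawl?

Scoring bias needn't concern me, since software does the tracking. What catches my eye is that the two measurements follow different handling. If a treatment creates more than one need, an innocent holding step can satisfy one of them and remove whichever behavior depended on it.

Sugar this strong probably pulls water from larvae, which afterwards drink about double the usual amount. Fifteen minutes on water brings their crawling back to roughly fed levels, and our waiting dish provides just that. I expect extra yeast intake but little speed difference, which we might mistake for a tracking failure.

The larvae leave the sucrose apparently thirsty as well as short of protein, so their yeast appetite can't tell me what drives their movement. I'll set up the camera beforehand, rinse everyone quickly, and make the wait a deliberate treatment. Both assays will get fed larvae, larvae straight off sucrose, and larvae given 15 timed minutes on water, so that I can see separately what water reverses in each.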